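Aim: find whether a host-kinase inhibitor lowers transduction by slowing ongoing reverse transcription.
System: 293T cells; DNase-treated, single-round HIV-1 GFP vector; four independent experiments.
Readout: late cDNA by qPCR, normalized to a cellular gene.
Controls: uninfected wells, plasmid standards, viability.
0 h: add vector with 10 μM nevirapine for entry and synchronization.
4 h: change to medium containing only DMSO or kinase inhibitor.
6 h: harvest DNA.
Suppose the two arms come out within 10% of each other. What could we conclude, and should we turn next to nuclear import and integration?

The harvest is six hours after vector addition, but those hours are not equivalent. For the first four, nevirapine holds reverse transcription back. That leaves two hours for the drug to leave the cells, the kinase inhibitor to act, and synthesis to pass through both strand transfers. Particles will not all restart together, and late cDNA normally accumulates over many hours. The sample may therefore contain only the earliest products, and both arms could agree because neither has risen much above background.

The controls would not reveal this. DNase reduces plasmid carryover but may leave some, and uninfected wells cannot measure it because they receive no vector. Plasmid standards show that the qPCR works, while normalization and viability cover DNA input and toxicity. None shows that the measured DNA was made after release, and four experiments could simply reproduce the same background.

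Adding the inhibitor at four hours is also different from having it present throughout infection. That timing suits a question about ongoing synthesis, but if the kinase has already phosphorylated its target, the inhibitor may no longer lower transduction at all. Agreement within 10% would then say little about which step it normally affects.

I would keep the synchronization and extend the experiment to harvests at about 6, 8, 12 and 24 hours, with two controls. Keep one set of infected wells in nevirapine throughout to define background, and read GFP at 48 hours in parallel wells on the same dosing schedule. If cDNA rises later with the inhibitor, slower reverse transcription is supported. If GFP is no longer reduced, look at the first four hours. If the cDNA curves rise well above background and match closely while GFP still falls, nuclear import and integration become the sensible next targets. The six-hour result alone would not justify moving on to them.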